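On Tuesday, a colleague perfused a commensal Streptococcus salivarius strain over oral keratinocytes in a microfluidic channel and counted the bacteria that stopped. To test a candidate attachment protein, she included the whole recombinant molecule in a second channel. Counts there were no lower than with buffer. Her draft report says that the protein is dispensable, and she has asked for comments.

Each count reflects bacteria held by their own adhesins plus any held by the added protein. A whole adhesin can grip both streptococcus and keratinocyte, capturing enough extra bacteria to hide or reverse its blocking effect. The conclusion is therefore premature. She should measure its binding to each partner by flow cytometry. If it binds both, she should shorten it and verify that only keratinocyte binding survives. She can then perfuse shortened, whole and irrelevant proteins through parallel channels. Fewer arrests with the shortened version, alongside more with the whole one, would support the candidate.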